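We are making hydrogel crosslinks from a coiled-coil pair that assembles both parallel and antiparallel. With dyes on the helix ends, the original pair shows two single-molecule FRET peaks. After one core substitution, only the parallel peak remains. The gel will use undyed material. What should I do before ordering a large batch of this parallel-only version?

First confirm that it is parallel-only without dyes. An end label can selectively weaken antiparallel pairing, leaving both original peaks visible while making a mild substitution look complete. Undyed mutant could even be mostly antiparallel.

Measure labeled and unlabeled mutant in one independent assay, such as pulling with tethers that distinguish shearing from unzipping. Include the original pair in both forms if possible. For each antiparallel fraction f, calculate f/(1−f), then divide the labeled value by the unlabeled value to obtain the dye bias. Base your order on the unlabeled mutant's fraction.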